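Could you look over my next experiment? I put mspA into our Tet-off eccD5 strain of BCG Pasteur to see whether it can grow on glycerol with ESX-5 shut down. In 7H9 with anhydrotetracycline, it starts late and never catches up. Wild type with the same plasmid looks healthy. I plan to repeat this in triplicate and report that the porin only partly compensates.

Repeat it in 7H9 base mixed from ingredients, leaving out both copper and zinc, along with albumin and Tween. Use glycerol and tyloxapol. Either metal can inhibit a porin-expressing knockdown, so dropping copper alone is insufficient. Iron should be tolerated, so include 40 mg/L ferric ammonium citrate if growth is poor.

Your healthy wild type cannot reveal this sensitivity. Instead, compare the unrepressed knockdown with and without porin, since the lag can appear without drug. The evidence comes from one M. tuberculosis strain, so check yours by restoring each metal separately.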